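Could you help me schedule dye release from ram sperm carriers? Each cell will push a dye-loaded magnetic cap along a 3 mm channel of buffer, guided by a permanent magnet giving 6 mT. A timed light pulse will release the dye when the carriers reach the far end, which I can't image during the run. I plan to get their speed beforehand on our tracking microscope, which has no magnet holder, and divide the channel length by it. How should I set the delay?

First get the magnet onto the tracking microscope, because it may change the carriers' speed as well as their heading. Bull sperm in magnetic microcaps swim about 1.6 times as fast along their paths in a static 5–10 mT field, so recordings without it put guided path speed about 40% too low. Ram cells in your caps may respond differently, but a similar gain could bring them to the target well before the pulse.

1. Use the channel, buffer, temperature and loaded caps intended for the release run. Mount the magnet so that you can remove it and return it to the 6 mT position.

2. Follow about ten carriers with the field off, on and off again. The last recording helps you distinguish a field effect from a drift in the cells' condition.

3. In each condition, record three seconds at 500 frames per second. Smooth the positions over about 0.1 seconds, then divide the length of the smoothed track by its duration to get path speed.

4. Take beat frequency from the cap's sideways oscillation, and divide path speed by frequency to get distance per beat. Compare the two separately. Capped bull sperm go farther on each beat with no detectable change in frequency, so a steady beat would not show that your speeds match.

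5. Measure straight-line progress in each condition too. A faster path need not be straighter, and your timer depends on how quickly the carriers advance toward the far end.

6. Divide 3 mm by each carrier's field-on rate of progress, and look at the spread of predicted arrivals.

For rough planning before the check, you could pencil in 1.6 times the field-free path speed, discarding that factor if your carriers show no gain. For the release run itself, set the delay to the median arrival time calculated from progress at 6 mT.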